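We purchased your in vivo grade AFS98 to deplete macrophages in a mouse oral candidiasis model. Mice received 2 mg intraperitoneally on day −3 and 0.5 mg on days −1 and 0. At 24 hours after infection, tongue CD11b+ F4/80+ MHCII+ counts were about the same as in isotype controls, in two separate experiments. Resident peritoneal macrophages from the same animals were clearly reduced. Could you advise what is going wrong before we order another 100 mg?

Most likely, the antibody is working, as the peritoneal reduction suggests. In acutely infected tongue, this regimen mainly removes Langerin+ dendritic cells, while Langerin-negative CD11c+ MHCII+ macrophage-like cells stay near control numbers. Any phenotype could therefore reflect loss of those dendritic cells, which drive early IL-17. I would hold the order until you have checked the following.

1. Confirm that Langerin+ cells fell within the CD45+ CD11c+ MHCII+ gate, relative to infected isotype controls. Include 1 mg/mL trypsin in your collagenase and DNase digest to release them from the epithelium. They are CD64-high in tongue, so CD64 will not separate them from macrophages.

2. Recruited monocytes still arrive, can express F4/80 and MHCII, and may be masking partial depletion. If your panel allows, exclude Ly6G+, Siglec-F+ and Langerin+ cells, then separate the rest by Ly6C and CCR2, using absolute counts. Loss of the Ly6C-low, CCR2-negative fraction would indicate resident depletion.

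3. Longer pretreatment might deplete tongue macrophages, though this is uncertain. Try 1 mg followed by 0.5 mg every other day for one to two weeks. If that fails, PLX5622 chow is worth testing, although it targets the same receptor. A diphtheria toxin receptor model offers an independent approach.

The quickest test for masking is your current regimen against isotype in three uninfected mice per group, ideally with a longer dosing arm. Macrophage depletion without infection points to recruitment, in which case Ccr2 knockout mice plus AFS98 would help more than extra antibody. Avoid anti-Gr-1, which also removes the neutrophils that control Candida.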